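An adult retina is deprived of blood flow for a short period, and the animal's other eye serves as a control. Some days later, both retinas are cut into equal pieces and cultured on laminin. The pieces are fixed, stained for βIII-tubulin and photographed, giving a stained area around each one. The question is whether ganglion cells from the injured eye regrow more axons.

Stained area arises from everything tubulin-positive that leaves the explant, including some migrating Müller cells and astrocytes. Ignoring overlap, total area = axonal area + glial area. Subtracting the control eye gives Δtotal = Δaxonal + Δglial. Ischemia increases glial migration, so Δtotal can be positive even when Δaxonal is zero.

Isolating axons therefore requires a second label. Co-stain for the glial marker GFAP, draw a line 200 µm from the explant edge, and count only thin, continuous, tubulin-positive, GFAP-negative fibers crossing it. Compare these counts between each animal's eyes.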